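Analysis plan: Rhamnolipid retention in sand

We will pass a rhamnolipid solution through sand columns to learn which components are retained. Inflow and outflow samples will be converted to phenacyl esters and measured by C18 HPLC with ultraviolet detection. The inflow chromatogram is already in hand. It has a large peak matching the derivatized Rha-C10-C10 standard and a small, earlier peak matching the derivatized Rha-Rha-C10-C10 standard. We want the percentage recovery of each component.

Dismissing the small di-rhamnolipid peak as an artifact would remove a real component from the results. That suspicion belongs to electrospray MS, where mono-rhamnolipids can apparently gain rhamnose in the source and give a weak, heavier ion at exactly their own retention time. Our detector measures absorbance, involves no ion source, and shows separate peaks matching standards. We will therefore quantify both normally, each against its own calibration curve. Percentage recovery will be the total amount in the outflow divided by the amount applied, multiplied by 100.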